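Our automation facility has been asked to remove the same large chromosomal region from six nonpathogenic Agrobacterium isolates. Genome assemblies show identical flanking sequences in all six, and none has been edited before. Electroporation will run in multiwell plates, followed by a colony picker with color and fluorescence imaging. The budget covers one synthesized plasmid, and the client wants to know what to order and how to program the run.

Order a replicating donor. A suicide vector may integrate in one isolate and never in the next, and no picking capacity can recover absent crossovers.

1. Plate untransformed isolates on the intended antibiotics, because native resistance mimics success.
2. Specify a borderless pVS1 backbone carrying sacB, eforRed and its own resistance gene. Replication should extend the opportunity for recombination.
3. Between 1 kb arms, specify spectinomycin resistance and sfGFP inside direct FRT repeats. The two colors separate replacement from plasmid carriage, which resistance cannot do.
4. Select transformants, then grow about eight per isolate in separate antibiotic-free wells overnight. Skipping this can leave plasmid loss poor.
5. Spread on M9 with spectinomycin and 10% sucrose to favor cells holding only the cassette.
6. Program the picker to accept green and reject red. Restreak and image again, since color develops slowly.
7. Verify by PCR from outside both arms, excise with an unstable Flp plasmid, cure that plasmid, and sequence. One FRT scar remains.

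Yields are not established, so check one plate per isolate before scheduling the full run.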